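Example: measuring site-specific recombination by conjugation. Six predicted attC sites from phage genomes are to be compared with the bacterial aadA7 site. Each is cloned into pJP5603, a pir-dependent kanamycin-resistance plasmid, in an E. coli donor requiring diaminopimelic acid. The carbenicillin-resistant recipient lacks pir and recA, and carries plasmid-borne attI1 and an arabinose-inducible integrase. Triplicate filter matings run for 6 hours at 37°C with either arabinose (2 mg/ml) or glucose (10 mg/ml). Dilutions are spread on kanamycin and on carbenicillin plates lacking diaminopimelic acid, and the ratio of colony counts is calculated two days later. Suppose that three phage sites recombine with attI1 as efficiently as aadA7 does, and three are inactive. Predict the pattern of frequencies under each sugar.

I start with what can form a colony. Donors cannot grow without diaminopimelic acid, and pJP5603 cannot replicate in a recipient lacking pir. Kanamycin colonies should therefore be recipients in which the incoming plasmid has joined the attI1 plasmid, while carbenicillin counts all recipients. The absence of recA removes most homologous recombination, so the ratio should track integrase activity.

One concern is strand choice. Conjugation delivers a single strand, and the integrase recognises the folded bottom strand of attC, so a site cloned backwards could look nearly inactive. That would be a large effect, but it is a matter of cloning all seven sites in the orientation that transfers the bottom strand, and nothing here suggests otherwise.

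I also wonder about leaky integrase expression under glucose, or after plating. Repression is strong but incomplete, so active sites may give a few colonies. To erase the contrast, leakage would have to approach full induction, which is unlikely with 1% glucose, and the non-replicating plasmid offers only a limited opportunity for later recombination.

With arabinose, I expect the three active phage sites and aadA7 to give similar high frequencies, roughly 10⁻⁴ to 10⁻² per recipient, depending on mating efficiency. With glucose, those four should fall by roughly two or more orders of magnitude, possibly remaining above background. The three inactive sites should stay at or near the detection limit under both sugars, with no meaningful induction.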